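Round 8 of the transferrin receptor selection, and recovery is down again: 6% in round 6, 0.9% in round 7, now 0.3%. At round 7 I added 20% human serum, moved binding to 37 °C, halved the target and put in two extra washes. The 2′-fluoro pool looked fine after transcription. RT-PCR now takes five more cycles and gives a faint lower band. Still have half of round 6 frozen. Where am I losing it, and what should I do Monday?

You're most likely losing it at binding, because four changes at once were too harsh. The further drop suggests too few binders survived round 7, or that serum is degrading the pool at its unmodified purines. The extra cycles fit low recovery, though an RT problem could contribute. The lower band is probably primer dimer or a short parasite.

On Monday, I'd do the following:

1. Go back to round 6, amplifying part of it and keeping the rest frozen.

2. Run small binding tests under round 6 conditions, with 37 °C alone, with serum alone, and with both. Include no-target controls and measure the unbound, wash and eluted fractions.

3. Incubate some pool in 20% serum for your usual binding time and run a denaturing gel. Use the lot from rounds 7 and 8, since human sera can differ widely in nuclease activity. Smearing means nucleases, so shorten the incubation or try another lot. Intact RNA that binds poorly only in serum suggests competition, particularly from transferrin.

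4. Run RT-PCR on a known amount of pool, with a no-template control. Replace the reagents if the pool amplifies late, and gel-purify full-length product before transcribing.

Then repeat round 7 at 37 °C with the original target amount and washes. Introduce 5% serum once recovery holds, changing one thing per round. If transferrin is the problem, select against receptor loaded with holo-transferrin, since it will be largely occupied in vivo. Should recovery collapse again, sequence rounds 6 and 7 and test candidates individually.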